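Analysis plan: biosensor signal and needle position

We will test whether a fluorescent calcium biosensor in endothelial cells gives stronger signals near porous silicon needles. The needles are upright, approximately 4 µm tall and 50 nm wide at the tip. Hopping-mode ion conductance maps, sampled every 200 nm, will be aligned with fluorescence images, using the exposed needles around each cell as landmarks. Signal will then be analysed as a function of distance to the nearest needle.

Maps will be acquired with the pipette and hopping axis inclined about 33° above the substrate. Vertical scanning at this spacing omits bare, upright porous silicon needles entirely, which would remove our landmarks and make occupied ground look empty. Hops will exceed the estimated 7.3 µm clearance, increasing over taller cells. Images will undergo slope correction and then rotation, and alignment error will be checked on landmarks withheld from the fit. Shadowed areas, extending roughly 6 µm behind needles, will be excluded. Only inclined scans will supply needle coordinates.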